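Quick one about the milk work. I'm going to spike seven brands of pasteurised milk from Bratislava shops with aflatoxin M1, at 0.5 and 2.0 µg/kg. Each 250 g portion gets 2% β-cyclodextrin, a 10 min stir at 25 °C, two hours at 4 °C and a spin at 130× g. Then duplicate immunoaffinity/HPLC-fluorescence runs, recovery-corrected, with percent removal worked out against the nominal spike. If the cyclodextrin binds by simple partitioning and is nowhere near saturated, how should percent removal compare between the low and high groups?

My detector sees all the aflatoxin M1 left in the milk, so I first wonder about toxin already there. Slovak retail milk should meet the EU limit of 0.05 µg/kg, which is 10% of the low spike and 2.5% of the high one. If true removal were 40%, milk at that limit would read 34% and 38.5%. At a more typical level, roughly 0.01 µg/kg, the gap is about one percentage point, within assay scatter.

Could cyclodextrin alter the signal? It can enhance aflatoxin fluorescence, but the immunoaffinity wash and chromatography should remove it before detection. If it bound nothing, I'd see near-zero removal, apart from any toxin lost with cream or sediment. Those losses should also be proportional to concentration, so they would affect how much removal I credit to cyclodextrin without separating the groups.

With simple partitioning, the bound fraction depends on affinity and the amount of available cyclodextrin, which are the same at both spikes. I therefore expect essentially equal percent removal in the low and high groups, with about four times as much toxin removed, and four times as much remaining, at 2.0 µg/kg.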